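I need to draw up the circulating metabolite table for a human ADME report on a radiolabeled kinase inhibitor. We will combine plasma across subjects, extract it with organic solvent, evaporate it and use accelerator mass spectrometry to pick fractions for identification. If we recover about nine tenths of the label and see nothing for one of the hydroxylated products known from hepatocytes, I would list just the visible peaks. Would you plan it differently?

Yes, I would look at unprocessed plasma before closing that table. Recovering nine tenths of the label does not show that each metabolite came through intact. An unstable hydroxylated product can be wholly absent from the radioprofile yet visible by LC-MS in fresh plasma, having likely been lost during the long workup.

Start by setting aside frozen portions from each subject before you combine anything.

Should the peak be absent, test your preparation on fresh or microsome-spiked plasma that contains the compound. Give one share a single cold protein precipitation and no evaporation, and give the other your normal treatment. Inject replicates on the same LC-MS and normalize the compound and its suspected product, such as an N-desmethyl metabolite, to parent. Depletion under normal treatment shows workup loss, and a parallel gain in product points to conversion.

Then thaw the reserved portions and try LC-MS straight away, with the shorter preparation if it protects the compound. Enter it as "circulating but unquantified" if it appears only there. Until that is done, enter "not detected in processed extracts".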